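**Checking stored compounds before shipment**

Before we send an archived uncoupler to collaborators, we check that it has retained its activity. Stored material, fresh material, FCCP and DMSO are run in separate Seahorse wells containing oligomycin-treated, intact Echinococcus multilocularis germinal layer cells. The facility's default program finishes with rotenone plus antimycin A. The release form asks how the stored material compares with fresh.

1. Test the finishing inhibitors against vehicle, verifying them on mammalian cells. These parasite cells can be insensitive, although the evidence comes from a single laboratory.
2. If respiration holds steady, remove that injection and its subtraction, which would discard mitochondrial respiration too. Keep both if it falls to a clear plateau.
3. Compare stored and fresh material across doses using (post-injection rate − pre-injection rate) / pre-injection rate. This requires no inhibitor response, only a starting rate well above background.
4. Confirm reduced TMRE fluorescence, because extra oxygen consumption alone does not establish uncoupling.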